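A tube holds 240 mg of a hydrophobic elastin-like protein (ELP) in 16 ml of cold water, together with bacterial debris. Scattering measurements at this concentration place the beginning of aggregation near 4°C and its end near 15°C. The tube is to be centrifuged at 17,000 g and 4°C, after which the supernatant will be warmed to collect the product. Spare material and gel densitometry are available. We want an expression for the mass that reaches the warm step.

Let M be the input mass and a the fraction aggregated. An all-or-nothing threshold sets a to zero or one, predicting 240 mg or nothing. At the onset of aggregation, however, a lies between them.

Let s(t) be the fraction of aggregates sedimented by time t. In this simple model, loss is L(t) = a × s(t). Small aggregates settle slowly, so loss rises with time. Rotor warming may also raise a.

We need only the product of these terms. Spin aliquots for 2–30 minutes, check their temperatures, and correct the pellet and supernatant bands for dilution and volume to obtain P and S. Then:

L(t) = P/(P + S)

Supernatant mass = M × [1 − L(t)]

Provisional losses of a fifth for brief spins and a third for 30 minutes give about 190 and 160 mg. These fractions reflect only one construct, so substitute your own.

It follows that t should be the shortest time that clears debris, starting at 2 minutes. Reduce t before trying to reduce a with urea, since 4 M can also suppress the aggregation needed for warm collection.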